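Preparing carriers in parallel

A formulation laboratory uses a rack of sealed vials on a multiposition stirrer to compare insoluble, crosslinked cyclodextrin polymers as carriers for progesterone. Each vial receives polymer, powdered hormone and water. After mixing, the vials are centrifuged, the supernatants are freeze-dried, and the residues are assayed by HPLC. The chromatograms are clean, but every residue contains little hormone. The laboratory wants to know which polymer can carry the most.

A screen of these polymers, known as nanosponges, should vary the solvent too. Soaking in concentrated ethanolic drug solution and collecting the solid can give roughly ten times the loading of the aqueous routine.

Water favours binding in cyclodextrin cavities, but it dissolves hardly any progesterone, and crystals cannot enter the network. Ethanol weakens binding while supplying far more dissolved drug, both to the cavities and to the spaces between crosslinks. Keeping only the supernatant also loses any loaded particles that settle. These limitations arise before the assay, whichever instrument is used.

1. Confirm that the drug dissolves completely in absolute ethanol. Otherwise, find another volatile solvent that leaves the carrier insoluble.
2. Wet a little of each polymer with the solvent. Carbonate networks are a good first choice, whereas pyromellitic esters can turn sticky and unusable.
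3. Stir 10 mg/mL drug with 5 mg/mL carrier for 48 hours at room temperature in the dark.
4. Filter, and dry the solid for about three days at 25 °C. Expect around nine tenths of the drug to stay in the filtrate.
5. Include water and 50% ethanol vials for every polymer, recovering the same fraction from each.
6. Extract 20 mg of product in 10 mL of ethyl acetate, sonicating for an hour and stirring overnight. Clarify the extract and transfer it into an HPLC-compatible solvent for assay.
7. Rank the preparations by percentage loading, 100 × drug mass / carrier mass, and state that denominator.

Extraction also counts surface deposits, so compare the best product with a physical mixture of equal composition. Look for no crystals by electron microscopy, shifted or masked infrared bands, broadened drug signals in solid-state NMR, and release without an initial burst.

The evidence for this approach is narrow, and its mechanism has not been tested directly. Repeat the solvent screen for every new poorly soluble drug.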